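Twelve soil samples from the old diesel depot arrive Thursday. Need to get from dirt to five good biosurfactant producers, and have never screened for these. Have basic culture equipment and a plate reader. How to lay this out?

I'd isolate about 200 colonies, screen their broths by oil spreading, and retest the best 20 in flasks. Allow five weeks. Before Thursday, get R2A agar, Bushnell-Haas mineral medium, cycloheximide, diesel, mineral oil and Tween 20.

Refrigerate the soils and start within a few days. Shake 5 g in 45 mL saline for 30 minutes, then plate hundredfold to millionfold dilutions on R2A with 50 µg/mL cycloheximide to suppress fungi. Also shake 1 g in 50 mL Bushnell-Haas with 1% diesel for a week, transfer once, and plate a week later. Incubate everything at 28°C. Purify and freeze about 16 varied colonies per soil, including slow growers.

Grow each for three to seven days in 3 mL mineral medium with 1% glucose, 1% glycerol and 0.05% yeast extract. Float 20 µL mineral oil on 30 mL water in a Petri dish, add 10 µL supernatant to the center, and photograph the clearing over a ruler. Use 0.1% Tween and sterile medium as controls, and fresh plastic dishes, since detergent residue gives false positives. If you can borrow an airbrush, misting colonies with mineral oil and looking for halos is a faster first pass.

Grow the best 20 in triplicate 25 mL cultures and rank them by the greatest twofold dilution that still clears oil. Read OD600 on the plate reader to distinguish poor growth from poor production. If emulsification matters, vortex equal volumes of supernatant and diesel for two minutes and measure the emulsion's share of total height after 24 hours. If hits are scarce, regrow on 1% hexadecane and test whole broth against a matching blank, since Rhodococcus and its relatives often keep their surfactants on the cell.

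Sequence 16S from the top ten and choose five strong, reproducible producers from different taxa or soils. Pseudomonas aeruginosa is a common winner, so handle unknowns with BSL-2 precautions and identify them before scaling up.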